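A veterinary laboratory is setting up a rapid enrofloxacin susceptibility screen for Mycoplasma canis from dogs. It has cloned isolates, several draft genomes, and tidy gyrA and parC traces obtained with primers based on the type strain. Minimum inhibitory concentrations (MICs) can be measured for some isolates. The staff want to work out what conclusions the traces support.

Begin with the drug, which targets gyrase and topoisomerase IV. Low susceptibility commonly involves changes in both, so we need to know whether each has an altered subunit.

A trace, however, represents only templates that bind the primers. A divergent copy may contribute nothing, not even a double peak. Hence a wild-type trace establishes a wild-type isolate only if every copy was amplified.

That condition often fails in Japanese M. bovirhinis. Most isolates examined carry parC′, usually beside parC, and Ser80 substitutions frequently occur there alone. Three separate reactions follow, with this rule in E. coli numbering:

Predicted low susceptibility = GyrA Ser83 change AND (ParC Ser80 change OR ParC′ Ser80 change).

The rule rests on association and may not transfer to M. canis, but the need to count copies does. Search your field genomes with ParC using tblastn and genetic code 4, retaining divergent hits other than GyrA. Give each homolog specific primers and sequence it alongside gyrA. Finally, compare genotypes with MICs, and sequence the genomes of isolates with unexplained high values.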